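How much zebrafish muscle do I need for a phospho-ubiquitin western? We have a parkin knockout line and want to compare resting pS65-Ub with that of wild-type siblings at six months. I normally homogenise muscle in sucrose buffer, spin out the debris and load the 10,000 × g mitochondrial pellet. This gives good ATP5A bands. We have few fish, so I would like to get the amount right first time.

Check where the signal goes before scaling up. In parkin-null flies, crude enrichment misses most accumulated pS65-Ub, probably because the swollen, broken mitochondria carrying it sediment abnormally. They are also low in ATP5A, so that marker cannot vouch for them. Whether fish behave similarly needs testing.

For each genotype, lyse some muscle directly in cold RIPA with protease and phosphatase inhibitors. Blot 30 µg alongside every pellet and supernatant from your usual preparation, debris included. Enrich only if the genotype difference in total lysate survives fractionation. Otherwise, use the direct lysate.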